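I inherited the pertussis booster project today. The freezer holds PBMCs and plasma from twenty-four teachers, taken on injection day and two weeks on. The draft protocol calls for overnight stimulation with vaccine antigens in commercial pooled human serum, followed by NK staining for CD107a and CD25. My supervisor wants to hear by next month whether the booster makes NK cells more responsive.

What is already in that bottle? Most adults have met pertussis antigens, so it probably contains specific IgG. With influenza, such antibody supports CD107a and CD25 so well that neither moves much after vaccination in constant serum. I can't treat CD25 as T cell help either, since there it relies on IgG and type I interferon without measurably needing IL-2.

I'll split one lot, strip IgG from half with protein G, and check both halves by pertussis ELISA. Both visits go into each half at 10%, with and without antigen, for 18 hours. IFN-γ becomes my cellular endpoint: I'll subtract background, then subtract baseline within each medium. I also need cytomegalovirus serology to group the teachers, because carriers could dilute any boost.

The draft never tests the teachers' new antibodies. I'll put early and late plasma on the same person's baseline cells with antigen and read CD107a at six hours, keeping booster products separate.

Influenza results are inconsistent across labs, with plasma after injection pushing CD107a either way, and pertussis is my extrapolation. I'll first check that direction, and whether IFN-γ survives depletion and falls with anti-IL-2 against an isotype control.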